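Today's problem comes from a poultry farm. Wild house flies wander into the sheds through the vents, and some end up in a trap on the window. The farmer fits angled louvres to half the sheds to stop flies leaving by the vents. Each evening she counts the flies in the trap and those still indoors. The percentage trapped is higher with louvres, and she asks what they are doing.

A quick answer would credit the louvres with steering flies into the trap, which may have caught nothing extra. The share is T/(T+R), trap count over trap plus room count, so it climbs when R alone falls. Compare each count per shed-day first. If T is flat or lower and R drops, report fewer flies indoors, possibly because fewer entered. If T rises and the total holds, diversion becomes plausible. Findings on such barriers differ between labs, so check the counts in your own sheds before offering a mechanism.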